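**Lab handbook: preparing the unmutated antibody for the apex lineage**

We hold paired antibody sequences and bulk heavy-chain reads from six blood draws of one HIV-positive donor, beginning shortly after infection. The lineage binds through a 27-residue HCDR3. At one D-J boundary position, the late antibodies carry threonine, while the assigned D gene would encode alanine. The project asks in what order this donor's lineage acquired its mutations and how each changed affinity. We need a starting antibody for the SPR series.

A hasty reversion would label the threonine a somatic mutation simply because it differs from the D gene, although it could have been present since recombination. That would add a step to the history that never occurred. Ordinary nucleotide alignment and phylogenetic inference are the right tools for deciding this.

A different concern arises when a germline antibody represents the cells a vaccine must prime across many people. Their junctions form independently, so an ambiguous position should then take the residue most frequent in matching junctions from unexposed donors. This project follows one donor's lineage, so the single original rearrangement is exactly what we want. Proceed as usual.

1. **Collect clonal relatives from every draw.** Group them by V gene, J gene, junction length and nucleotide similarity. Give most attention to early, lightly mutated members, because they carry the best information about the original junction.
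2. **Remove poor reads and chimeras.** Such errors can create false branches and distort the root.
3. **Align nucleotides to germline V, D and J genes.** Use the donor's own alleles where possible, so that inherited differences are not scored as mutations.
4. **Build the tree and infer its unmutated ancestor.** Use a model suited to antibody evolution, since hypermutation favors certain sequence contexts. Treat the light chain in the same way.
5. **Take the best-supported codon at the boundary.** Record its probability, and check whether it holds under other plausible D assignments, because untemplated bases have no germline reference.
6. **Express both alternatives if support is divided.** Measuring both shows whether the uncertainty affects your conclusions about affinity.
7. **Measure the ancestor, intermediates and mature antibodies under identical conditions.** Differences can then be assigned to branches of the tree. Mutations on the same branch remain unordered.

Label the construct as this lineage's inferred ancestor, so that later users know what it represents.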